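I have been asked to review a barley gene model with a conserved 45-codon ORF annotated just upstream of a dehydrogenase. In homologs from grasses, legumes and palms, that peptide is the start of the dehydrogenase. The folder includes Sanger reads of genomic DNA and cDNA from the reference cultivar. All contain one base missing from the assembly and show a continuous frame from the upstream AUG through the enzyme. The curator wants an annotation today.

When would joined homologs mislead me? That happens when a gene makes a real, separate uORF along with a minority of fused splice variants. Then even distant fusions cannot justify rejection, and I would compare their frequency with that of known regulators.

Here, though, the reference cultivar's own DNA and cDNA both read straight through. The separation exists only because the assembly dropped a base, so there is no separate uORF to assess. The ordinary reading of the homologs is right. I will merge the two frames, annotate the N-terminus and report the assembly error.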